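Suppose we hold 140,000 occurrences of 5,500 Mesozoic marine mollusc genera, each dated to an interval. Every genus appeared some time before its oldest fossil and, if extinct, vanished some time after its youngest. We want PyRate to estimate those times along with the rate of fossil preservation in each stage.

A genus with duration d and preservation rate q leaves about q × d fossils, so rates and durations must be estimated jointly. Thousands of durations require Gibbs sampling. Adding -mG makes the expectation g × q × d, with g a Gamma-distributed lineage multiplier. This extra complexity probably hampers mixing, and chains can look stationary at very different values of q. One trace therefore proves little. Omit -mG, which makes Gibbs estimates practically match Metropolis-Hastings, and compare q stage by stage across ten age-randomised replicates before pooling. State the resulting assumption that g = 1 for every genus.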